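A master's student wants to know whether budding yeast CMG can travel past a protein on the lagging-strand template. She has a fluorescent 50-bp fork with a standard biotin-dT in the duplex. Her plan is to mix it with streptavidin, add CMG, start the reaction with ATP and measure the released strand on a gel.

**Why might her yield mislead her?**

Protein bound beforehand can cut unwinding roughly in half without stalling anything, probably because fewer helicases load.

**How should she assemble the reaction?**

She should preload CMG with ATPγS, bind the protein, and then supply ATP with free biotin. Comparing both orders against bare DNA tests the loading explanation.

**Will streptavidin stay put?**

It may not, because it leaves duplex biotin-dT despite being stable on single strands. She should substitute traptavidin or a PEG4 linker and verify duplex retention in a helicase-free reaction containing free biotin.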